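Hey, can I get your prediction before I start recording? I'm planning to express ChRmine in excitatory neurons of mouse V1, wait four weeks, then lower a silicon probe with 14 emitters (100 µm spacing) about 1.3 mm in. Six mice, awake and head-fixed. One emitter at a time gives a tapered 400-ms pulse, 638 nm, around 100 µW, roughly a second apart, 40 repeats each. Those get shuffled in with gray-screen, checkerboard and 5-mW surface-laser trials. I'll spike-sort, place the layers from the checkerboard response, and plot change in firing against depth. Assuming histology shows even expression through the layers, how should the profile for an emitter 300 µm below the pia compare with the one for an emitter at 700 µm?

Let's start with what we measure: spikes, which could come from ChRmine current, synaptic input or some other effect of light. Each emitter's light spreads and scatters, so intensity falls steeply with distance and direct drive is strongest nearby.

Now imagine we had no opsin. Could red light still change firing? At 100 µW, heating should be roughly a tenth of a degree or less, whereas we'd need nearer a degree to matter. Some light could reach the retina, but mice are poorly sensitive at 638 nm and the screen keeps them light-adapted. Any visual response would also arrive tens of milliseconds late, in a laminar pattern that wouldn't follow the emitter. Both concerns apply more to the 5-mW laser.

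Could we lose localization? The shallow emitter can excite apical dendrites of deep cells, and activity spreads through synapses. Those would have to outweigh direct drive near the source to move the peak, so we should expect shoulders or suppressed flanks instead.

We should therefore see two distinct peaks of increased firing, one near 300 µm and one near 700 µm, each roughly 150–300 µm wide, with overlapping tails. Their heights may differ with laminar excitability, but the peak should follow the emitter down by about 400 µm.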